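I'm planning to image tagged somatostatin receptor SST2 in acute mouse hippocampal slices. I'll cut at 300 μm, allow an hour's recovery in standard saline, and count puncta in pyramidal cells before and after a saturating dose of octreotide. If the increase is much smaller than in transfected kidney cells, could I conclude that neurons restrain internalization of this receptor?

One of your two preparations comes with a built-in source of the stimulus. Where that is so, the control is partly treated from the outset, and the deliberate treatment seems weaker than it is. Microbiologists meet this when a protein digest in their medium delivers iron: bacteria thrive without the iron carrier under test, concealing its benefit.

Your hidden supplier could be the hippocampal interneurons that make somatostatin. If they release it during slicing, receptors may be internalized before your first image. You would then credit neurons with restraining a process they had already carried out. That's only a suspicion for SST2, but it leaves your conclusion unsupported.

Test it by recovering slices in a reversible SST2 antagonist and taking it away only when you image. The precedent is the midbrain neurotensin receptor NTSR1: hold in 1 μM SR48692, acquire a drug-free baseline, then give 10 μM PD149163, which drives clear internalization even with possible carryover. Compare protected and ordinary slices from the same animals, each against its own starting count. Fewer initial puncta and a larger octreotide response after protection would point to earlier stimulation by the tissue.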